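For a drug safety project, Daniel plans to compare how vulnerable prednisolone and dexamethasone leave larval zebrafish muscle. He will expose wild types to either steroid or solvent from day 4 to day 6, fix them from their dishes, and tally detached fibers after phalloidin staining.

Daniel risks finding both drugs apparently harmless. Two days of dexamethasone induces atrophy genes yet leaves fibers looking intact. A final hour awake at 39 °C brings out mild detachment, though he will need to check whether prednisolone behaves similarly. He should heat half of every group, solvent included, keep the remainder at 28.5 °C, then fix promptly and score blind. Whether heat acts through swimming or direct injury is unsettled. I would add the challenge and describe any difference as susceptibility to detachment under heat.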